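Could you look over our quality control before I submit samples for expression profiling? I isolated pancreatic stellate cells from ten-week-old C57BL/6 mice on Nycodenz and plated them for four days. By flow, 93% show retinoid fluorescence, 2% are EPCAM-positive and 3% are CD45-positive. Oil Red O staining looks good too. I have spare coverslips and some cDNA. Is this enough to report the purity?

Mesothelial cells from the pancreatic surface can co-purify with stellate cells and go unnoticed by every test you ran. They could be around a third of your culture, although that estimate rests on little evidence. Stain your day-four coverslips for mesothelial GPM6A and fibroblast SCA1, and report each as a share of nucleated cells. Use the cDNA to assay Msln and Upk1b alongside Dpt and Ly6a. Should you find appreciable mesothelium, collect the retinoid-positive, F4/80-negative, SCA1-positive fraction by sorting, then repeat both assays before submitting anything.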